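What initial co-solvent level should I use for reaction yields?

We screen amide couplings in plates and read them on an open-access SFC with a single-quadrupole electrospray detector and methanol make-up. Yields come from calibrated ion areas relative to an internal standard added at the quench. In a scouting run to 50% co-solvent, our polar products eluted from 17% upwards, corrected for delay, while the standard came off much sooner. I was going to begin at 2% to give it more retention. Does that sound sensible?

Dropping the start to retain the standard is the common choice, but it puts your reference peak where the spray may be least reliable. With so much CO2 in the eluent, electrospray can pulse even with make-up running. Areas then jump around while retention times look fine.

Every yield inherits that scatter. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(product)² + RSD(standard)²), so a standard three times as noisy as the product roughly triples your scatter.

Instead, begin a few points below what your earliest product needs. For 17%, try 13%, which also shortens the gradient.

Support for this fix is limited, and some columns and interfaces may not show the problem. Test it by injecting one spiked reaction mixture about six times at 13% and six times at 2%. Compare RSDs for the standard's area, the product areas and the ratios. If only the early MS areas wander, especially with steady UV areas, suspect pulsing.

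Finally, check that the products remain resolved. If the standard merges with the solvent front, or ratios are noisier than raw product areas, pick one that elutes among your products.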